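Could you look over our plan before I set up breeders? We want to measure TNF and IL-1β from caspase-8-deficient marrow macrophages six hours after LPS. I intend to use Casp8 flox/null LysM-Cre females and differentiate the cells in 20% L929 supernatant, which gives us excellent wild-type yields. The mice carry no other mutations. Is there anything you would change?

The null allele stands out. With it, a single excision may kill progenitors while they still depend on caspase-8, leaving you macrophages that dodged deletion. Breed flox/flox LysM-Cre mice instead, with Cre-negative littermate controls, and swap the supernatant for 100 ng/mL recombinant M-CSF. Make both changes, since their separate contributions are unknown. You should not need necrostatin-1 or Ripk3 deletion, which would blunt your cytokine phenotype. The explanation is untested and results differ between labs, so first confirm yield and deletion, by PCR and immunoblot, in a small differentiated batch.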